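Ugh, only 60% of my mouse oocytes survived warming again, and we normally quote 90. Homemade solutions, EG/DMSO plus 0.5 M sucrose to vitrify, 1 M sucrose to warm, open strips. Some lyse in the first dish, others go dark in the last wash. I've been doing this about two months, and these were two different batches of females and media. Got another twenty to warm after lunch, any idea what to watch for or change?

The best thing to change today is warming speed, since slow warming is the likeliest fixable cause. Use at least 1 mL of the 1 M sucrose, verified at 37 °C in a spare dish, as a heated stage often leaves it cooler. Put the nitrogen right beside the microscope, focus beforehand and get the strip submerged within one second.

Give them one minute there, then three in 0.5 M sucrose and two five-minute washes at room temperature. Let them float off, use a pipette comfortably wider than the zona, and carry a little solution forward to soften each step. Lysis in the first dish suggests ice or handling damage. Swelling and darkening in the last wash suggest abrupt dilution, so add three minutes in 0.25 M, though earlier injury can also show up late.

If they're on several strips, warm one, then have an experienced colleague warm another with the same solutions. Score after an hour or two in culture. If you both get 60%, suspect the vitrification step or the shared recipe. Two months in, the usual snags are too much liquid on the strip and exceeding about a minute in the final solution, neither of which you can undo today.

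Before freezing more, run ten fresh oocytes through all the solutions without cooling. Nearly all should survive, and if they don't, check your timing and compare with a colleague's media or a commercial kit.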